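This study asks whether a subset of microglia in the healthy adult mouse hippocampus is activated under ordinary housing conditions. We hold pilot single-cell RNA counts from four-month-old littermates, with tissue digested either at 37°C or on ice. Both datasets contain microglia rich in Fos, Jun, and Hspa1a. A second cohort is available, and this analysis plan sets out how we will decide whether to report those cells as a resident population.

Agreement between protocols will not count as evidence of native expression, because cells on ice can still transcribe heat shock and cold-specific genes. That effect is documented in only one system, so we will measure synthesis directly.

Replicate warm and cold digests will contain 10 mM 4-thiouridine for 30 minutes, protected from light. Unlabeled digests will establish background and reveal effects of the label. Intact mice labeled for 30 minutes, with hippocampi homogenized immediately, will identify rapid normal turnover, although injection may add stress.

Cells will be fixed in 80% methanol, treated overnight with 10 mM iodoacetamide at room temperature, and quenched with DTT. For each gene, we will divide T-to-C conversions of base quality 20 or higher by reference T bases sequenced. Rates at least five standard deviations above the across-gene mean will be compared with both controls.

Our primary test will discard molecules with two or more conversions and repeat clustering unchanged, varying the cutoff to assess stability. A cluster that merges with other microglia will be attributed to preparation. One that persists will remain provisional, since some new molecules escape labeling.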